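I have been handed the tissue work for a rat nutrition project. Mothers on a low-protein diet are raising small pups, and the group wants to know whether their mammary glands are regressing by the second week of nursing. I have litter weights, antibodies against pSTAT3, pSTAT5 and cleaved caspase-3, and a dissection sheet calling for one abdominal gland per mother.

Each gland can regress independently, yet my litter weights reflect them all. In mice, thoracic #3 can involute while the routinely collected #4 keeps normal markers. A clean abdominal section therefore would not settle my question. That evidence is slim and may not extend to rats, so I will check directly.

I will inspect every pair, note teat use, and process thoracic and abdominal glands separately from each mother. Comparing diets within each site, I will look for lost alveoli, higher pSTAT3 and cleaved caspase-3, and lower pSTAT5.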